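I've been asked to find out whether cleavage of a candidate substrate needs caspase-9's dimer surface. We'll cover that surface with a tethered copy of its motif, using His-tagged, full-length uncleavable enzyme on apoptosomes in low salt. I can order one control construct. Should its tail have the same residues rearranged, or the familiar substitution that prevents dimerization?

The substitution is tidier, but it leaves an almost intact component at a very high local dose. Abundance can make up for poor efficiency. I'm reminded of light-activated RNA editors that edit in the dark, because there is so much hyperactive enzyme around that it needs no recruiting.

My tether would supply the abundance, and the site receiving the tail would have no mutation at all. If the control also stopped cleavage, I'd blame the fusion and lose my evidence about the substrate.

Could a neighbouring caspase on the apoptosome outcompete a weakened tail? I can't rely on it. The tail imitates that neighbour, so a form that pairs more strongly may also be capped more firmly. In fact, the point-mutant tail can take activity to essentially zero in this setup, though residual binding is only the probable explanation.

So I'll order the scramble, with identical composition, a six-residue linker on both fusions, and the key contacts out of position. I'll test unfused, native-tail and scrambled-tail enzyme at one concentration, with our own apoptosomes and buffer. I'll attribute cleavage to that surface only if the native tail blocks it and the scramble behaves like unfused enzyme.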